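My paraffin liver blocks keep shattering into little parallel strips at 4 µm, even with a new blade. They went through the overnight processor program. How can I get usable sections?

The liver is probably overdehydrated and brittle, which is common with small pieces on an overnight program. Face the block, soak it on wet ice for 15 to 30 minutes, then cut slowly and collect the first good sections. Soak again when the strips return. For stubborn blocks, try a few minutes in warm water before the ice, and cut at 5 µm.

If a blank paraffin block also chatters, the cause is vibration, so tighten the blade and block clamps and set the clearance angle to the holder's recommendation, often about 5 degrees.

For the next batch, shorten processing to about 20 to 30 minutes per station for mouse-sized pieces, especially in absolute ethanol and xylene, and keep the wax at or below 60 °C.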